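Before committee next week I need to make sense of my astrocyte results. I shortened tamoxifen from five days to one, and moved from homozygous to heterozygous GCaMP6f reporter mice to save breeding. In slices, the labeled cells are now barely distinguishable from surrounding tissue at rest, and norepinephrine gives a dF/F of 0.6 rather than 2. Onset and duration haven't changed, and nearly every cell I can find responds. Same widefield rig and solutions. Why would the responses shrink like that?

Most likely your astrocytes are responding normally, but contain less GCaMP, so background now dominates the baseline. dF/F cancels expression only when resting GCaMP is much brighter than everything else in F0, and GCaMP6f is dim at rest. On a widefield rig, F0 includes tissue autofluorescence, out-of-focus light and camera offset, which largely remain when expression falls. The measured dF/F is the true value multiplied by GCaMP's share of the baseline, so a true response of 3 reads as 2 when that share is two thirds, and 0.6 when it is a fifth. Cells that barely stand out at rest, with unchanged timing and nearly all responding, fit this well.

Going heterozygous is the likelier cause of the dimness, since it roughly halves the indicator per cell. Shorter tamoxifen mainly reduces how many cells recombine, but that also removes the signal from responding neighbors that used to spill into each ROI. Halving expression alone can cut dF/F by no more than about half, so your threefold drop suggests both changes contribute. If you also imaged sooner after tamoxifen, the protein had less time to accumulate.

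Before committee, reanalyze both cohorts with background subtracted. Ideally, measure it in a Cre-negative slice at identical settings, because nearby tissue may contain labeled processes and a tissue-free region misses the cells' own autofluorescence. Plot raw dF and dF/F against resting brightness too, expecting the smallest ratios in the dimmest cells. If the corrected responses converge, you have your explanation, although dividing by a tiny F0 will make the new values noisy. Brightness only suggests expression, which GFP immunostaining can check. If you have slices to spare, apply about 10 µM ionomycin after norepinephrine, and divide the norepinephrine dF by the ionomycin dF so that background cancels. A similar fraction in both groups would argue strongly against a biological change.

For future animals, I'd keep the heterozygotes, return to five days of tamoxifen at about 75 to 100 mg/kg, and wait three to four weeks. If they are still too dim, use confocal or two-photon imaging to reject out-of-focus background, or go back to homozygotes for widefield work.

Present the cohorts separately, and tell the committee that the timing and proportion of responders are preserved, while amplitudes aren't comparable across expression levels.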